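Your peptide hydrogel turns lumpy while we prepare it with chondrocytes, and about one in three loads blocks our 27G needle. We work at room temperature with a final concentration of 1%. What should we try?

The likeliest cause is salt carried over with the chondrocytes, which gels the peptide on contact and creates lumps that block the needle. Try these in order:

1. Wash the cells twice in sterile 10% sucrose, remove the supernatant thoroughly and resuspend in fresh sucrose. Keep medium and PBS out of the syringe and needle too.
2. Pass the cells through a 40 µm strainer before the last spin, since clumps and leftover cartilage matrix can also block a 27G.
3. Sonicate the peptide stock for about 30 minutes and spin out bubbles, so it mixes evenly.
4. Combine equal volumes of 2% peptide and cell suspension with a few gentle strokes, never adding peptide to a bare pellet. Make one load at a time and deliver within a minute or two, because the mix thickens and is acidic until buffered.

If you neutralize the peptide with NaOH first, try a batch without and check chondrocyte viability, since base can itself form compact lumps.

To find the culprit, push three samples through your needle: peptide with sucrose alone, peptide with the cell-free final wash, and cells in sucrose. Trouble with the first points to the stock, the second alone to salt, and the third to clumps.

Room temperature is fine. If blocking persists, use a 25G needle, or drop to 0.5% if a softer gel is acceptable. Backloading the syringe also helps. If peptide alone stays lumpy after sonication, send us the lot number.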